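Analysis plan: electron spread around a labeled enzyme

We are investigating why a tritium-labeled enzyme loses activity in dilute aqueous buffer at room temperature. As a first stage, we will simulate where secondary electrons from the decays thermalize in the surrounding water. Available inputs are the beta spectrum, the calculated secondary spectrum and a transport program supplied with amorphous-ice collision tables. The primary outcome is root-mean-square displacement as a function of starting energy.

We will replace elastic scattering below 100 eV with liquid-derived mean free paths and their paired angular distributions. This choice matters most. Ice values deflect electrons too little even when correctly run as isotropic momentum-transfer cross sections, and can exaggerate distances severalfold, especially under 20 eV. Rescaling cannot correct the whole energy range.

1. We will convert mean free paths from liquid-microjet measurements and ab initio calculations using σ_el = 1/(nλ_el), with n = 33.4 nm⁻³. Ice data will be retained for vibrational losses.

2. At each energy, we will tabulate and invert the cumulative distribution of (dσ/dΩ)sin θ to sample θ, with uniform azimuth. If angular tables are unavailable, our second choice is isotropic scattering with the liquid momentum-transfer cross section.

3. We will confirm that σ_el(1 − ⟨cos θ⟩) recovers the liquid momentum-transfer values, roughly 3–10 times below σ_el over 1–100 eV.

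4. Below the tables, elastic values will keep rising toward zero energy, while vibrational values will peak near 1 eV and then fall. We will vary both extrapolations.

5. We will compare with photoinjection distances below 2.5 eV, the radiolysis root-mean-square separation of about 7–8 nm at 8–14 eV, and, approximately, continuous-slowing-down ranges above a few hundred eV. The radiolysis check will be repeated with our full secondary spectrum. Gaussian spur widths will first be multiplied by √3. Matching another ice-based program will not count as validation.

6. If distances remain long at 5–15 eV, we will let dissociative attachment and short-range autodetachment end tracks locally before altering elastic inputs. The fitted starting point is gas-phase attachment divided by about seven, plus an autodetachment channel. We will report results with and without capture.

Support for this recipe rests on limited modeling tuned to these benchmarks, and other laboratories' results are mixed, so the analyst must complete step 5 before production runs. Agreement will not prove the capture mechanism. Conclusions will cover only room-temperature liquid, and classical trajectories below 0.1–0.2 eV will be flagged as doubtful.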